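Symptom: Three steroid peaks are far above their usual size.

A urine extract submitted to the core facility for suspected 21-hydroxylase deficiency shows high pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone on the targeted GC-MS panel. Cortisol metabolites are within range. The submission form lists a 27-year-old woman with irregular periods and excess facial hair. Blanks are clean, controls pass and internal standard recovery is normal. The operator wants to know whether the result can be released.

Likely cause: The elevations are real and fit 21-hydroxylase deficiency. Cortisol output is often preserved in the nonclassic form, so normal cortisol metabolites do not contradict this reading.

Panel suitability: These targets become a poor choice when the urine comes from mice. Without adrenal CYP17A1, affected adult mice build up progesterone and excrete a triply hydroxylated tetrahydroprogesterone that human-based target lists leave out. This specimen is from a woman. Her adrenals make 17-hydroxylated precursors, and the panel was designed to measure exactly their metabolites.

Action: Complete the ordinary release checks.

1. Match retention times and qualifier ion ratios to the authentic standards.
2. Confirm that all three peaks lie within the calibration range, and repeat with less urine if any exceeds it.
3. Compare the concentrations and the ratios of precursor to cortisol metabolites with reference intervals for adult women, noting cycle phase and medication.
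4. Release the profile as consistent with 21-hydroxylase deficiency. The requesting clinician can confirm it with serum 17-hydroxyprogesterone, adding ACTH stimulation or CYP21A2 genotyping as appropriate.

The acquisition method needs no change.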